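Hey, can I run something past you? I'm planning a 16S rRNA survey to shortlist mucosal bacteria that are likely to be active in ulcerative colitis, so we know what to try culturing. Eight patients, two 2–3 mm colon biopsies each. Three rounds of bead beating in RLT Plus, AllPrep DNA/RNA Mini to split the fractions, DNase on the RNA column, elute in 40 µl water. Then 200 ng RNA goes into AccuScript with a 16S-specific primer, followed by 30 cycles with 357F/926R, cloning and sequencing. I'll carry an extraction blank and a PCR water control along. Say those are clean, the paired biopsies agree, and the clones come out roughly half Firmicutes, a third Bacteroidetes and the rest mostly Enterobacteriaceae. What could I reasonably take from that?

Let's start with what could become a clone. We want ribosomal RNA copied into cDNA, but the same primers will amplify genomic DNA, including DNA from dead cells. Could carryover produce this profile? A bacterium has roughly 1–15 copies of the 16S gene per genome, whereas an active cell has thousands to tens of thousands of ribosomes. We then remove most of the DNA on the AllPrep column and digest the remainder. Even with inefficient reverse transcription, cDNA should dominate by orders of magnitude. For DNA to compete, we'd need both removal steps to perform poorly and the RNA or reverse transcription to fail almost completely. A no-RT tube would confirm this cheaply, which your blanks can't, but I wouldn't expect it to change the shortlist.

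Next, we should ask what having ribosomes means. Ribosome content differs among taxa, and resting cells retain some, so each clone fraction combines cell number with ribosomes per cell, plus some lysis and primer bias. That could shift proportions severalfold and reorder close competitors. It would matter for estimating growth rates, but it is unlikely to turn an irrelevant organism into a dominant one in a freshly preserved biopsy.

Now we add your results. Clean blanks, with the extraction blank taken through reverse transcription, argue against reagent contamination, and agreement between biopsies argues against one odd patch of mucosa. The mixture is also plausible for ulcerative colitis.

So we can reasonably take these groups as the main contributors of amplifiable bacterial rRNA in these biopsies, and their recurring members as likely active and worth culturing. We'd shortlist at about genus level, favour those found in several patients, and use rich, pre-reduced anaerobic media for the Firmicutes and Bacteroidetes, with MacConkey agar for the Enterobacteriaceae. Whether any are specific to colitis would need a comparison group.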